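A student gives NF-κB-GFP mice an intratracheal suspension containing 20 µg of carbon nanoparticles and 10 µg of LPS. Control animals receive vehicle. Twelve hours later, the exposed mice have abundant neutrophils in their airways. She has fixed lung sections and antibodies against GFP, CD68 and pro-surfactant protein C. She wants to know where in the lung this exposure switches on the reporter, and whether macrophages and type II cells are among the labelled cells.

**1. When would GFP staining be a poor way to find responding cells?**

It is unreliable after mild sterile exposures, such as endotoxin-free carbon alone. Every cell type may then look negative despite inflammation, probably because too little reporter accumulates. Responders must in that case be identified by target-gene qPCR in purified populations, with no requirement for GFP.

**2. Does that concern apply to her animals?**

No. Her suspension includes a substantial dose of LPS, which activates NF-κB strongly enough to give clear staining in epithelium and macrophages. The sections suit her question, and she has no need to isolate cells.

**3. How should she proceed, and what can she conclude?**

She should co-stain GFP with each lineage marker, image both groups at identical settings, and set thresholds using vehicle and no-primary-antibody sections. For each mouse, she divides double-positive cells by all marker-positive cells in systematically sampled fields. An increase over vehicle shows reporter activation in that lineage. The conclusion applies to the mixture and cannot be attributed to carbon itself.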